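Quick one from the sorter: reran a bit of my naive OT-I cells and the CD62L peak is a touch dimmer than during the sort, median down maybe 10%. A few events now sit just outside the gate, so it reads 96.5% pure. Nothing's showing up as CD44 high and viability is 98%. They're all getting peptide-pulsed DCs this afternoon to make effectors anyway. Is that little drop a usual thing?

Yes, that's usual, and your cells are fine to use. Sorted cells often read slightly dimmer on reanalysis because some antibody comes off in the collection buffer, some dye bleaches on the first pass, and a little CD62L is shed during handling. Cells that were just inside the gate can also land just outside it through ordinary measurement variation. With nothing CD44 high and 98% viability, those events are almost certainly the same naive cells, so 96.5% probably understates your purity.

There's no need to re-sort or restain, especially as they'll shed much of their CD62L within hours of seeing peptide. For this afternoon, your usual protocol applies, or these are good starting conditions:

1. Keep the cells cold in medium with serum until the DCs are ready, then spin at 300 to 400 g for 5 to 10 minutes and resuspend in complete RPMI with 50 µM 2-mercaptoethanol.
2. Count them before plating, since actual recovery often falls below the sorter's tally.
3. Pulse the DCs with 10 to 100 nM OVA peptide for about an hour at 37°C and wash well, so the T cells don't present free peptide to each other.
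4. Plate about one DC per five to ten T cells, with the T cells at roughly 500,000 per ml.
5. From about 48 hours, split daily into fresh medium with around 100 U/ml IL-2. You should see clusters and large blasts by day two and have effectors by days five to seven.

For your records, save the reanalysis file and report the 96.5% from the original gate, noting that there were no CD44 high events. It will make a handy baseline for later sorts, where the things worth chasing would be a distinct CD44 high population or a separate CD62L negative peak.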